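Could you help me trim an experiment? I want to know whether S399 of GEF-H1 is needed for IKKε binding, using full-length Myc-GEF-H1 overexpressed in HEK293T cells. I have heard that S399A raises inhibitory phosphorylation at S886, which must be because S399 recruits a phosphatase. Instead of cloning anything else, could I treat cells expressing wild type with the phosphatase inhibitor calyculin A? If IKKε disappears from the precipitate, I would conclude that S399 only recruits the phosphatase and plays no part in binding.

Make the S399A/S886A double mutant and compare it with S886A alone. This tests binding without S399 when S886 cannot be phosphorylated, whatever drives the rise.

S399A does lose binding at least partly through increased S886 phosphorylation, but phosphatase recruitment is only one possible explanation. S399 might instead keep a kinase away. Calyculin A could raise phosphorylation in either case, affects many proteins, and leaves S399 in place, so it cannot tell you whether binding survives without that residue.

1. Run wild type, S399A, S886A and the double in one co-immunoprecipitation.
2. Blot the precipitates for Myc, IKKε and phospho-S886, using a site-specific antibody.
3. Divide the IKKε and phospho-S886 signals by precipitated Myc.
4. Judge the singles against wild type and the double against S886A.

Expect binding to return in the double. S886A increases binding on its own, so some rescue could be compensation for a weakened contact or altered fold. If S399A raises phosphorylation and the double matches S886A, report that the loss points to regulation. If rescue is partial, describe S399 as a possible contributor that is not essential.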